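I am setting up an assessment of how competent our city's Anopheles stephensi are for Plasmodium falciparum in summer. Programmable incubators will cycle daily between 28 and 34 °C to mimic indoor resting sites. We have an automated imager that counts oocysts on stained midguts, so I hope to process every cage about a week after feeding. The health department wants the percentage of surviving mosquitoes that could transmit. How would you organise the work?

Before committing to the imager alone, check that mosquitoes with oocysts go on to carry salivary gland sporozoites under your summer cycle.

In at least one laboratory pairing of Anopheles gambiae and P. falciparum, nearly all oocyst-positive survivors do so at moderate temperatures. This share, called conversion, drops steeply above 28 °C, to about one in seven when mosquitoes stay at 30 °C from feeding onward. Even perfect oocyst counts then overstate infectiousness sevenfold. Your species and fluctuating temperatures could shift both the threshold and the loss, so you need your own figure.

1. Divide mosquitoes from one infectious feed between constant 25 °C and your hottest summer programme, starting straight after the meal.
2. Image about 50 midguts per group shortly before the oocysts burst.
3. Dissect about 50 mosquitoes per group for gland sporozoites on each of two late days. Days 12 and 15 are a starting point for the hot group, with the cooler group a few days later.
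4. Increase the samples if infections are scarce, and add later days if prevalence is still climbing. Early sporozoites are no reassurance, since heat can speed their arrival while reducing the number of mosquitoes that get them.
5. Compare final gland prevalence with oocyst prevalence in each group. If the hot group levels off well below its oocyst figure while the 25 °C group matches, divide its gland prevalence by its oocyst prevalence to obtain conversion. This treats infected and uninfected mosquitoes as surviving equally well.

If the two measures agree in the heat, run the survey on the imager alone. If they separate, keep gland dissections for each summer programme and give the health department oocyst prevalence multiplied by that programme's measured conversion.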